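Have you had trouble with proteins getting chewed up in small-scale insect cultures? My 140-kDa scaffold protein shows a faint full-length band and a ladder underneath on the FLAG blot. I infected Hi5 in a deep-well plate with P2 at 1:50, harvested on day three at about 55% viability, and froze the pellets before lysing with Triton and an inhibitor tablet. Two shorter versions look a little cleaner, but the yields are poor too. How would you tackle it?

Harvest earlier. At 55% viability, viral cathepsin and cellular proteases are probably cutting your protein before lysis.

1. Try P2 at 1:200 and 1:1,000 in both Hi5 and Sf9, which often degrades less. Sample at 48, 60 and 72 hours, aiming for over 80% viability.

2. Boil a fresh pellet directly in SDS buffer and blot it beside your usual lysate. A ladder in both indicates damage in culture, while a cleaner boiled sample implicates thawing or lysis.

3. Lyse quickly on ice with the tablet plus 10 µM E-64 to block cathepsin. Add buffer before frozen pellets thaw.

If the ladder persists, use a cathepsin-deleted backbone such as EMBacY. After that, coexpress a binding partner or trim disordered regions, using the FLAG fragment sizes to locate the cuts.

If yields stay poor, check for sediment, since Hi5 and infected Sf9 settle easily. In round-well, U-bottom 96-well blocks, they need about 1,200 rpm on a 3 mm orbit.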